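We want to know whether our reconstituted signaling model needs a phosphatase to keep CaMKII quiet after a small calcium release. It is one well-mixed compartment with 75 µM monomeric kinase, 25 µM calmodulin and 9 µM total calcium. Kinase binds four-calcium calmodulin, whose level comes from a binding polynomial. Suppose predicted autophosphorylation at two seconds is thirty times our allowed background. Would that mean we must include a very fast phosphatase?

No, that excess could come from the activation calculation. A binding polynomial assumes equilibrium, and an equilibrium model in which only full calmodulin binds can give some 100 times more early autophosphorylation than lobe-resolved kinetics when calcium is limiting. Your gap may be a different size, but it could cover the whole thirtyfold excess. A phosphatase rate tuned to cancel it would inherit the discrepancy.

Settle activation first. Represent each lobe as holding zero, one or two ions, and let all nine resulting states associate with kinase. Use mass-action rates that respect microscopic reversibility and dissociation measurements. Keep calcium summed over all species at 9 µM. Set phosphorylation within subunit pairs to about 1 per second for full calmodulin, and make it 10 to 20 times slower for one filled lobe.

Run this without phosphatase and compare it with your existing model at two seconds, retaining the existing one only if they agree. Check the yield against a phosphatase-free reaction, then add only as much phosphatase as any remaining excess requires.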